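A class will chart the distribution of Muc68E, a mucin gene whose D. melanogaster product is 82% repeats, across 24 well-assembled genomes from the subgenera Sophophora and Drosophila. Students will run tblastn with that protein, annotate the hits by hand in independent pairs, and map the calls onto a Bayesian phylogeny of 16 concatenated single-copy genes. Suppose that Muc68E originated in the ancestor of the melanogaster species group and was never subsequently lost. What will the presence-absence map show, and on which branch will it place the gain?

The signal has to pass from the genome assembly through the search and annotation to the tree, and the repeats are the part most likely to be left behind. They can collapse during assembly, be masked as low-complexity sequence, or diverge beyond alignment. In well-assembled genomes, though, that should usually alter the recovered gene's length without erasing the locus. The nonrepetitive 18% remains available to tblastn, and a presence call needs only a convincing part of the gene.

Could that remainder diverge enough to produce false absences? Outside the melanogaster group, your premise makes the gene truly absent, so there is nothing to miss. The risk is confined to the group's deeper branches, such as the ananassae and montium lineages. Missing the earliest branch entirely would make the gain look too young. However, these splits are only roughly a few tens of millions of years old, and a nonrepetitive portion of a large protein would have to fall to roughly 25 to 30% identity to become hard to find. That would be exceptional divergence over this span, and is unlikely here.

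At annotation, the opposite error is possible: repeats or shared domains can hit other mucins and make the gene look too old. Hand annotation should reject these, particularly if students check reciprocal best hits and flanking genes. The calls then go onto a tree built from 16 other genes, so Muc68E's repeats cannot distort it, and the melanogaster group should be well resolved.

Expect presence throughout the sampled melanogaster group, and absence in the obscura, willistoni and any other sampled Sophophora groups outside it, as well as in subgenus Drosophila. The map will place a single gain on the stem of the melanogaster group, after its split from the obscura lineage, with no losses.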